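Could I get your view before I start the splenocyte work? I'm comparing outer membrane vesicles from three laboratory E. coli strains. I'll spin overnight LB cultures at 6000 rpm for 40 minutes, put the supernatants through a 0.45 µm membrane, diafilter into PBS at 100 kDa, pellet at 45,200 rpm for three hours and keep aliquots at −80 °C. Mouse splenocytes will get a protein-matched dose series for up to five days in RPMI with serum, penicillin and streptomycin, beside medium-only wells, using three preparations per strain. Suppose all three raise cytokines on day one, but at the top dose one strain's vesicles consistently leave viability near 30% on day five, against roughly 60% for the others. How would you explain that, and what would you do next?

Starting at the culture, an occasional bacterium could pass a 0.45 µm membrane and be pelleted with the vesicles. To halve viability, though, it would have to survive freezing and grow in penicillin and streptomycin, repeatedly for one strain. Such growth would usually give cloudy wells and rapid death, extending to lower doses too. That makes contamination unlikely unless the strain resists both drugs, and plating an aliquot would settle it.

Further along, diafiltration removes most small soluble material, but flagella and large protein complexes can stay with the vesicles and count as protein. Strains also differ in LPS per unit protein. Equal protein could therefore deliver a few times more membrane from one strain, enough to matter for an effect seen only at the top dose.

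Finally, percentage viability depends on proliferation and the disintegration of dead cells as well as on killing. Vesicles strongly stimulate mouse B cells, so five days can bring expansion, medium exhaustion and activation-associated death. Day-one cytokines make immediate wholesale lysis unlikely, but do not establish equal stimulation.

I would read this as a real, strain-dependent effect of the vesicle preparations, most likely stronger or more damaging stimulation at high dose, without yet invoking a particular toxic component. Next, measure LPS and particle numbers, inspect a protein gel, and repeat with matching on those measures. Take absolute live counts and annexin V staining on days one, three and five, including refed wells. If the gap persists, use a density gradient to see whether the activity follows the vesicles. Meanwhile, compare cytokines early, at doses that preserve viability.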